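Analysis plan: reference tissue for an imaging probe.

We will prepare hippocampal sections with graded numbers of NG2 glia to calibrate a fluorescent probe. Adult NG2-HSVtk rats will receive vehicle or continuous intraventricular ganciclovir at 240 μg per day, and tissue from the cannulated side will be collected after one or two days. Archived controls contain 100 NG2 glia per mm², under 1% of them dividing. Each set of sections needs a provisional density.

NG2 glia replace lost neighbors by dividing, which makes them susceptible to ganciclovir. Under sustained high dosing, this appears to draw in virtually all of them within two days, so estimates anchored to resting division would leave far too many survivors.

We will calculate provisional density as baseline times surviving fraction, using about 0.15 for day one and below 0.01 for day two. The sets will therefore be designated low (about 15 per mm²) and essentially blank. Since findings vary among laboratories, NG2/Olig2 counts in adjacent sections will confirm each designation.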